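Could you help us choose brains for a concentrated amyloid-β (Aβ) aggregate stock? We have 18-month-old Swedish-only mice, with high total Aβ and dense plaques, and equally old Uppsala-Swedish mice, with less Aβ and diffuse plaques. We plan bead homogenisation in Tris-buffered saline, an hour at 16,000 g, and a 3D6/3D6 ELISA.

You will keep only one side of a separation. Whenever physical form decides where a target goes, a rich input can give a poor product. An acetone wash meant to remove milk fat from magnetic particles can likewise carry off the fluorinated pollutants being sought, probably because their binding is partly hydrophobic.

Your pellet should take most dense plaque cores, so choosing by total Aβ risks the weaker stock.

Try Uppsala-Swedish first. It can give more signal at 16,000 g despite having fewer small oligomers, probably because homogenisation disperses its loose plaques. The evidence is thin, so titrate one extract from each line and rank them by volume times usable dilution. Avoid further clearing, since at 100,000 g the Swedish-only line becomes the better choice.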